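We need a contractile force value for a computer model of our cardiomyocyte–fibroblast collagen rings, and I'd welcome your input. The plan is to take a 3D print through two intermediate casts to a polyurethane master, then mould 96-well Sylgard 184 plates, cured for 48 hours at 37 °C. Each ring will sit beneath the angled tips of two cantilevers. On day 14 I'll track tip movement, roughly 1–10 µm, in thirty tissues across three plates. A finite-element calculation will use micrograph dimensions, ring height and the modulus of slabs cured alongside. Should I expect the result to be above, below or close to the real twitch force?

The camera measures displacement, which becomes force through the cantilever's stiffness and the height at which the ring pulls. Fibroblast traction and collagen compaction also bend the cantilevers, but they change slowly and cancel when each twitch is measured from its diastolic baseline. A ring with no active contraction would show a steady offset, drift and tracking noise, without periodic beats. Movements of 1–10 µm are measurable with adequate magnification and subpixel tracking.

The serial casting could make the cantilevers differ from the design. Stiffness depends on roughly the cube of thickness, so a 5% dimensional error gives about 15% in force. However, the calculation uses micrographs of the actual parts and the measured ring height, so shrinkage and rounding are largely accounted for. The angled tips help retain the ring at a defined position, and such small deflections should be well within the linear elastic range.

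The material could also differ from the slabs. Some polyurethanes inhibit silicone curing at the contact surface, which would soften a thin cantilever and inflate the calculated force. Inhibition severe enough to matter usually leaves tacky or torn features, and well-cured polyurethane masters routinely give sound Sylgard casts. In the other direction, silicone cured at 37 °C can stiffen further during two weeks in the incubator, so a slab tested fresh would give a somewhat low force. That is likely to be a modest shift, and it is removed by keeping the slabs under culture conditions and testing them around day 14.

The result should be close to the real twitch force, with a rough systematic uncertainty of 20–30% and no compelling reason to expect a large bias in either direction. It should enter the model as active force above resting tension, at this ring length and cantilever stiffness. One cantilever's force equals the total tension across the ring's two strands, so the two cantilever forces should not be added.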